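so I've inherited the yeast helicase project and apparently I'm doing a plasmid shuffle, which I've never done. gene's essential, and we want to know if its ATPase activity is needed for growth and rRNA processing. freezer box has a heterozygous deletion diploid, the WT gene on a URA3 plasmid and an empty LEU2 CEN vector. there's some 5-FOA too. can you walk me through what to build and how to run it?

The shuffle keeps a deletion strain alive with the URA3 plasmid, then uses 5-FOA to select cells that have lost it, exposing your LEU2 allele.

Clone the gene, with about 500 bp upstream, 300 bp downstream and a small tag, into the LEU2 vector. Make Walker A lysine to alanine and Walker B glutamate to glutamine versions to impair ATP binding and hydrolysis, respectively.

Meanwhile, transform the diploid with the URA3 plasmid, sporulate and dissect tetrads. Keep Ura+ haploids that carry the deletion marker, need leucine and die on 5-FOA.

Transform in WT, mutants and empty vector. Grow three colonies each overnight without leucine but with uracil, then spot tenfold dilutions on plates with and without 5-FOA (1 g/L). Use synthetic medium containing uracil, keep it acidic and add the 5-FOA at about 55°C. After three to five days at 30°C, WT should grow and empty vector shouldn't. Confirm mutant expression by western before shuffling, and sequence any surviving mutants, since recombination can restore WT.

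Dead mutants give you no RNA, so for processing you'll also need a strain with WT under a GAL promoter. Introduce the same plasmids, shift to glucose for roughly 6 to 18 hours, keeping cultures in log phase, and compare pre-rRNAs by northern.

If both mutants fail, ATPase activity is probably needed, but both alter the same pocket and could disturb partner binding despite normal expression. Check by co-IP, and try a mutant in the other motor domain, such as the motif VI arginine finger. One that rescues, if verified inactive by ATPase assay, outweighs those that fail.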